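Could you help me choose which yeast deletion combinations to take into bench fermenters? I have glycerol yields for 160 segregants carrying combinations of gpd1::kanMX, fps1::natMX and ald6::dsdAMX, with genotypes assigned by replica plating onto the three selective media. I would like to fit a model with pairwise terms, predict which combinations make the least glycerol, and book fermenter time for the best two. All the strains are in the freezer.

Before ranking anything, confirm ALD6 in all 160 frozen stocks. D-serine plates can mislabel far more progeny than antibiotic plates do, despite good controls and even segregation. That would distort every ALD6 term and could send the wrong combinations to your fermenters.

Run colony PCR with a shared flanking primer plus cassette-specific and gene-specific primers, designed to distinguish the alleles by size. Settle conflicts from single colonies and mark undecided strains as missing. Then fit your model to the corrected genotypes and choose the two lowest predicted yields.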